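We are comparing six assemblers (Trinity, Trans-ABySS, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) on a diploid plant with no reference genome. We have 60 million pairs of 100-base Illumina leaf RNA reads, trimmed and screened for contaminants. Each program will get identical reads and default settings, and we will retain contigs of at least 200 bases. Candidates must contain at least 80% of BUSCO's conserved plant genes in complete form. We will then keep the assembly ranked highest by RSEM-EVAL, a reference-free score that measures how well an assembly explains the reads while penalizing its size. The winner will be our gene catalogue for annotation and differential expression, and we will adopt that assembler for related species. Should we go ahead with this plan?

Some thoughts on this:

Sixty million read pairs should recover most moderately expressed leaf transcripts, so depth does not worry me. Is 80% completeness unreasonable for one tissue? Conserved genes tend to be broadly expressed, and any missing from leaves handicap every program alike. Do default settings make the contest unfair? They may not show each assembler at its best, but they test how it would actually be used.

What does complete mean in BUSCO, though? It includes both single-copy and duplicated matches. An assembly containing each gene five times passes as easily as one containing it once. A diploid plant supplies alleles and splice variants, and these programs differ considerably in how many near-identical contigs they retain. The plan therefore relies on RSEM-EVAL to control redundancy.

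Is its size penalty strong enough? An exact copy explains nothing new and loses, but a nearly exact copy might win. At roughly 1.4 natural-log units per base, an extra 1,500-base contig costs around 2,100 units. If it represents a second allele differing at 1% of positions, it removes about one mismatch from each matching read, gaining perhaps six units apiece. Some 350 reads would repay the cost. Spread over, say, 30,000 expressed genes, this library averages 4,000 reads per gene. Even with skewed expression, many extra versions could improve the score.

Would that harm the intended use? Those contigs may be legitimate transcripts, but treating them as genes inflates annotation and divides reads among near-identical targets, making counts smaller and less certain. Differential expression loses power, and reusing the assembler carries the problem into other species.

I would change the selection step before proceeding, since I think a redundant winner is a likely risk, with its severity depending on heterozygosity. Published comparisons are mixed, though, on how much duplication RSEM-EVAL tolerates. Collapse every assembly by the same procedure to one representative per putative gene. Then compare single-copy and duplicated BUSCO fractions separately, allowing for true plant paralogs, and let RSEM-EVAL rank only the candidates that remain complete without excess duplication.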